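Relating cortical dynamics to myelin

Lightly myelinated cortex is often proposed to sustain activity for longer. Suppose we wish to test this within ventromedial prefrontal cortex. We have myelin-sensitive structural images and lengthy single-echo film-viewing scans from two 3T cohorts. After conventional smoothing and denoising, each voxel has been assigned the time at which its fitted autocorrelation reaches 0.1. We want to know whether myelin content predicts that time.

A BOLD time series combines neural responses with fluctuations from the scanner and body. Near the sinuses, respiration, motion and drift probably contribute slow variation that survives smoothing. Poorly measured voxels can thus acquire long decay times, contrary to the intuition that noise shortens them. If myelin also varies toward the ventral surface, a direct correlation may support the hypothesis spuriously.

Begin by mapping temporal signal-to-noise ratio (tSNR), defined as the mean signal before cleaning divided by the temporal standard deviation. Graph decay time against it. The two may share around half their variance, but the effect has not appeared consistently across laboratories and must be checked locally.

Within each cohort, fit decay = α + β·tSNR and retain observed minus predicted values. Correlate these maps between cohorts. If they disagree, there is little dependable pattern for myelin to explain. If they agree, adjust myelin for tSNR likewise and correlate the two sets of residuals in each cohort, allowing for spatial dependence when testing significance.

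A surviving association is stronger evidence, although reproducible anatomical artifacts remain a possible cause.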